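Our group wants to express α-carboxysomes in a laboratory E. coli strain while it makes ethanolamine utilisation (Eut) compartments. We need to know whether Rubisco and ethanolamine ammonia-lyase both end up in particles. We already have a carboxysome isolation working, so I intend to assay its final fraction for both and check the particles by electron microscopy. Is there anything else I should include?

Include a standard Eut isolation on cells from the same culture. Divide them before lysis, follow each compartment's protocol without modification, and test both products for Rubisco and ammonia-lyase using equal amounts of protein.

My reason comes from Salmonella LT2 engineered to make α-carboxysomes beside its propanediol utilisation (Pdu) compartments. There, each compartment's purification recovers its own enzyme activity, while the other's is undetectable. Particle appearance gives no warning, because both preparations hold intact polyhedra of much the same size. Both contain carboxysome shell proteins too. Someone using just one could wrongly decide that the second enzyme was never packaged.

It isn't established that this carries over to E. coli or to Eut compartments, so your carboxysome fraction may or may not contain both activities. But if it lacked ammonia-lyase, your present design couldn't distinguish failed packaging from failed recovery. Finding that activity mainly in the Eut preparation would show that your usual isolation under-reports it. Set up the second isolation before drawing any conclusion about where the lyase resides.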